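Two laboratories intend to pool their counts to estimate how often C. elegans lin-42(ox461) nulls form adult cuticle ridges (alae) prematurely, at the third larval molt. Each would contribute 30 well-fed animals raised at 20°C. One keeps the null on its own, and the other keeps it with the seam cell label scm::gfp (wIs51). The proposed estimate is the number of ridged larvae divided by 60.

Each larva forms ridges with a probability that depends on its entire genotype. Call this u for unlabeled nulls and m for labeled ones. If a fraction w of the sample is labeled, the expected pooled frequency is

F = (1 − w)u + wm = u − w(u − m).

The target is u, so pooling works only when w = 0 or m = u. In ox461 animals, u is essentially one, while wIs51 brings m close to zero. With w = 1/2, F would be about a half, a number set by who supplied the worms.

The two conditions give two remedies. Scoring only unlabeled nulls makes w zero. Labeling with elt-5::his-24::mCherry (gaIs233) keeps m ≈ u in this mutant. For any new pairing, measure both terms: raise labeled and unlabeled siblings in parallel, stage at least 20 each by vulval invagination, and compare the fractions with any alae and with complete alae under differential interference contrast.

A student asks, "Do we actually know why a label would stop the ridges forming?"

No, the cause is unknown. Its extra promoter copies might tie up a factor needed for early alae, or producing GFP in the skin might be to blame. Leaving it out works in either case, so both laboratories should score the unlabeled stock.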